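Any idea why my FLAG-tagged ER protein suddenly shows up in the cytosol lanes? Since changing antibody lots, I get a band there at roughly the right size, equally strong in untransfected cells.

The new lot is almost certainly recognising an endogenous cytosolic protein. Untransfected cells have no FLAG, so a band of equal strength there is no evidence that your protein has moved.

1. Confirm it by running transfected and untransfected cytosol on duplicate strips, probed with the new lot, the old lot if any remains, and secondary alone. A band with only the new lot settles it, while one with secondary alone points to the secondary instead.

2. Try the new lot three to five times more dilute, in 5% milk in TBST, with four 10 minute washes. Include your membrane fraction to check that the real signal survives. A longer run on a different gel percentage may also separate the two bands.

3. If the band persists, send the supplier the comparison and ask for another lot, or switch to a different FLAG clone or an antibody against the protein itself. This is usually quicker than further optimisation.

If the band appears with both lots and also with an antibody against another part of your construct, check for a sample mix-up using freshly thawed parental cells.

Avoid subtracting the background to estimate a cytosolic pool, since a small real signal would be lost in it. Once you find a clean lot, reserve a few vials.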